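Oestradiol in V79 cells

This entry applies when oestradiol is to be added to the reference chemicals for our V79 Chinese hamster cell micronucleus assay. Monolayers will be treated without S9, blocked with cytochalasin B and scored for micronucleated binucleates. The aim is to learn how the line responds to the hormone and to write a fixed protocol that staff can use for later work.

Settle the timing before fixing the protocol. In human TK6 cells, exposures of 4 and 23 hours miss oestradiol, while 48 hours detects it at 40 µM and above. That pattern may or may not carry over to V79, so check it directly.

1. Prepare vehicle controls and oestradiol at 40, 50 and 60 µM. These cover the range that is active in TK6. Include our usual positive control to show that the assay is working.

2. Run every treatment on three schedules of exposure plus recovery: 23 + 23, 48 + 23 and 23 + 48 hours. This is the essential step. The first represents ordinary practice, the second lengthens contact, and the third delays harvest equally without lengthening contact. With only the first two, you could not tell which change mattered.

3. Wash at the end of exposure, and add cytochalasin B for the last 23 hours of every schedule. This keeps the window for collecting binucleates constant. Seed sparsely enough to avoid confluence at 71 hours, since crowding slows division.

4. Count duplicate plates that receive no cytochalasin B, because the block prevents cell numbers from rising normally. Calculate relative population doubling as 100 × log(treated final/initial count)/log(vehicle final/initial count). Keep it above about 50%, as severe toxicity can itself produce micronuclei.

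5. Score coded slides against the vehicle from the same schedule, so that culture age does not distort the comparison.

6. Limit any protocol change to oestradiol. The rate of spurious positives from prolonged exposure to non-carcinogens has yet to be determined.

7. Choose the protocol from the pattern. If no schedule is positive, verify assay sensitivity before adopting an additional arm. If 23 + 23 is positive, keep ordinary timing. If just the two longer schedules are positive, specify the later harvest. If 48 + 23 alone is positive, specify the 48-hour exposure.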